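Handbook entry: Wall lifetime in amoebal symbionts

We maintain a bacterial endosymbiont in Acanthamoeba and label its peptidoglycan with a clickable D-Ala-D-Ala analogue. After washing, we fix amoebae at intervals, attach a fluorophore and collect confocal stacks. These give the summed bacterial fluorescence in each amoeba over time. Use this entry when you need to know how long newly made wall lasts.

The usual approach fits fading after washout, but retained probe can keep entering the wall, even against excess D-Ala-D-Ala. Steady totals may therefore conceal rapid turnover.

1. Verify that a fast, reversible inhibitor prevents labeling, because susceptibility varies between species.
2. Chase with and without it, because blocking replacement exposes loss.
3. Fit blocked totals per amoeba, which division cannot dilute, to A·exp(−kt) + C. The half-life during arrest is ln(2)/k.
4. Remove the inhibitor after an hour without adding probe, because returning fluorescence reveals a reservoir.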